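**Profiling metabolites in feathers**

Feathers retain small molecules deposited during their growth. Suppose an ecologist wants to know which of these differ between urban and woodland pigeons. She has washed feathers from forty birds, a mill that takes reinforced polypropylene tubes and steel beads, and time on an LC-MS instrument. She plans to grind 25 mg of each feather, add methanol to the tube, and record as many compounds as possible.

A feature table produced this way could credit the birds with compounds that came from plastic, while missing some that came from feathers. Steel beads scratch the tube during dry milling, and methanol extracts contaminants from the damaged wall, even in reinforced tubes. These raise the background and can suppress the ionization of metabolites. Blank filtering deletes false features but cannot recover suppressed ones. The remedy is to **move the dry powder into a clean tube before adding solvent**. Some is left behind, but weighing corrects for that.

Begin by rinsing the milling tubes three times with methanol. Wash the beads three times in water and three times in isopropanol, and let everything dry completely. Vacuum-dry the feathers to constant mass, cut them small, and mill them dry with three beads. Start at about 30 seconds, and settle on the shortest time at which blank-filtered feature counts level off.

Tip the powder into a clean, tared tube, holding back the beads, and record its mass. Do not scrape or rinse out the remainder. Add 1 mL of methanol, sonicate in an ice bath for one hour, and centrifuge until clear. Evaporate a fixed volume of supernatant in a clean tube under vacuum at room temperature. Redissolve it in 100 µL of 1:1 acetonitrile and water, and place it in a glass insert. Use pooled extract to choose an injection volume that gives the most features with little saturation.

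Take blanks through the whole procedure, including milling and a mock transfer. Discard features below three times their blank intensity, then calculate:

Normalized abundance = intensity / transferred powder mass.

Evidence for the transfer is limited, and its use for feathers is a reasonable extension from hair. Measure the benefit by comparing feature counts and total signal in transfer blanks and blanks extracted in milled tubes. Because plastic debris can accompany the powder, also examine feather spectra for polymer series.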